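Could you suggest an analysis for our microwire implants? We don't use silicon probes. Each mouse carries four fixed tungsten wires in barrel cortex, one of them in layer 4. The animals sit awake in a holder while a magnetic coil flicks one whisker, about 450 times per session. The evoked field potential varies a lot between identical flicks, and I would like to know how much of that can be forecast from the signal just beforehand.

Fit the frequency band of your synchronization measure separately for each session. From the two seconds before each flick, compute R = power(a to b Hz) / power(1 to 50 Hz), trying several values of a from 1 Hz and values of b from 5 to at least 40 Hz. The customary 1–5 Hz numerator comes from anesthesia. Waking states differ up to about 20 Hz, which is probably why it can miss a third of the predictable variance. Expect the best upper edge to lie well above 10 Hz.

Use the layer 4 wire, since the others are unlikely to add anything. Set aside 30% of trials. Reduce the first 25 ms of each response, minus onset voltage, to two principal components. Predict their weights from R and voltage level, meaning the mean of the last 10 prestimulus ms minus the mean from 1000 to 200 ms before onset. A support vector machine can classify weight quintiles and return each quintile's mean.

Select the band by five-fold cross-validation on training trials. Then report held-out variance explained for both that band and 1–5 Hz, which shows the gain on your own wires.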